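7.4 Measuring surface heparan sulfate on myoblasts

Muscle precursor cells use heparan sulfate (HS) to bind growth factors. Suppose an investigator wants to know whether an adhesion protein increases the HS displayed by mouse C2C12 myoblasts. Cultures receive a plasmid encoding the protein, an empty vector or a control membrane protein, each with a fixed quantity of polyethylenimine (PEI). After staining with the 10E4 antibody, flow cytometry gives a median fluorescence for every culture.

These medians describe cells responding to PEI, which binds HS proteoglycans and promotes their uptake. Fixing the dose does not fix the resulting loss, because the expressed protein may counteract it. Such a protein stains above both depleted controls while having no effect on resting HS. To separate the possibilities, vary the delivery method as well as the plasmid.

1. Make Lipofectamine delivery of the three plasmids the main experiment. Prepare a parallel PEI set and untreated cultures.
2. Collect all cultures at the same time with an enzyme-free buffer, and label them with 10E4.
3. Establish the baseline by comparing each empty-vector culture with untreated myoblasts. Everything else depends on this check. The lipid must leave staining unchanged, which cannot be assumed because cationic lipids also interact with proteoglycans. If it fails, turn to electroporation or a stable inducible line.
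4. Verify comparable surface expression of the adhesion protein under both reagents with a probe that has no affinity for HS.
5. For each reagent, divide the background-subtracted test median by the corresponding empty-vector value to obtain R. Report log(R with PEI) − log(R with lipid), with its confidence interval over independent transfections. A positive value means that the apparent effect is larger with PEI.

A rise in resting HS is supported when the protein increases staining under both reagents and lifts it above untreated cultures. A rise confined to PEI that approaches the untreated level suggests protection and should be described as PEI-dependent. It may reflect real trafficking biology, but shedding and epitope masking remain alternatives until internalization is measured directly. Showing that the protein binds proteoglycans does not establish protection.

Protection itself rests on narrow, mostly qualitative evidence, so its relevance to myoblasts must be tested at the dose and harvest time in use. Stable lines assayed long after reagent exposure are free of this concern.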